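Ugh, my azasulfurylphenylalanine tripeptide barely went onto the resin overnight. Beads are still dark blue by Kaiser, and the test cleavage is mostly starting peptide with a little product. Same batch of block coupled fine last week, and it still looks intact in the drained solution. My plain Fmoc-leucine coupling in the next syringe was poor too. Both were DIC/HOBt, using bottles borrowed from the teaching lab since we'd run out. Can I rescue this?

Yes, very probably. The blue beads and recovered starting peptide mean the amines are still free, so you can recouple. Since leucine failed too and your block is intact, the borrowed reagents are the likely culprit. Don't cap or deprotect, and keep the drained solution in the freezer.

My first suspect is the DIC, which turns into unreactive urea as moisture gets into an old bottle. Crystals are a clue, and check that the label doesn't actually say DIPEA. Next is very wet or mislabelled HOBt, although the ordinary monohydrate works fine. Less likely is wet or amine-contaminated DMF, if both syringes shared it. Replacement is the fix in each case.

Get trusted DIC, HOBt or Oxyma, and DMF from a peptide lab, and couple three equivalents of Fmoc-leucine to a few milligrams of the leucine syringe's resin. Alongside, run one sample with only the DIC swapped for the teaching bottle, and another with only the HOBt swapped. Kaiser tests after an hour should identify the offender. If all three work, suspect the old DMF or a dispensing error.

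Once the control works, wash and reswell your real resin. Add 1.5 equivalents each of block, DIC and HOBt in just enough DMF to cover it, ideally 0.1 M or above, and shake overnight at room temperature. Check by Kaiser and test cleavage, repeat if needed, and cap only when conversion is satisfactory. If you can't get good DIC, use 1.5 equivalents of PyBOP with three of collidine, accepting more risk of epimerization.

If block is scarce, recover it from the drained solution. Dilute with ethyl acetate, wash with 5% citric acid, several portions of water and brine, then dry and concentrate. Check it by LC-MS and run a short column if necessary. That is safer than adding fresh DIC to the old mixture, which still contains whatever came out of those bottles.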